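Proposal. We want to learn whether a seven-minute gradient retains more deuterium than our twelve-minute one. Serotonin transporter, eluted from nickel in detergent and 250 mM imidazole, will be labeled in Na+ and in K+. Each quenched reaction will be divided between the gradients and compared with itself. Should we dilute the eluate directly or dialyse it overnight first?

Review. Carrying an additive into two protein states normally gives me pause, since only one may react to it. Imidazole raises this transporter's uptake in K+ but hardly at all in Na+, and so can exaggerate an apparent ion effect.

To mislead, though, it must act differently on the samples being subtracted. Yours are halves of one reaction, separated after labeling. Imidazole may well increase deuteration in the K+ tube, but both halves inherit that increase, and the gradient that loses less will still give heavier peptides.

Dilute directly and save the night. Handle the paired halves identically until injection, then compare their retained deuterium peptide by peptide.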